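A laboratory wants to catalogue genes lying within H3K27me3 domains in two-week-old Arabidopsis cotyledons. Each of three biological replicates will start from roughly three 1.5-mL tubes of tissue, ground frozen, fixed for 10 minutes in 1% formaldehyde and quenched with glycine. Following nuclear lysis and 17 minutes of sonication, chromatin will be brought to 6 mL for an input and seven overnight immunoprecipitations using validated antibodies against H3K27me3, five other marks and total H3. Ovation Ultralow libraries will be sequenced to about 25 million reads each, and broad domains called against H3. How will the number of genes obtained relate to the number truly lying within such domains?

From the nucleosome's perspective, the first question is whether its methylation survives until capture. Harvesting can trigger wound transcription within minutes, but gaining or losing a broad H3K27me3 domain generally takes hours to days. Freezing stops enzyme activity, and the powder thaws into formaldehyde, which reaches the broken tissue quickly and links histones to their DNA. The trimethyl group is stable through quenching, sonication and a cold overnight incubation. The captured pattern should therefore be that of the living cotyledon.

Dividing the chromatin eight ways could lose domains if too few distinct fragments reached each library. However, three tubes plausibly hold roughly a gram of tissue, containing millions of nuclei, many endoreduplicated. Even with substantial losses, each immunoprecipitation should receive ample material for an abundant mark and a low-input library kit. Twenty-five million reads over a genome of about 135 Mb give roughly 185 reads per kilobase before filtering, which is plenty for domains spanning kilobases. The H3 reference accounts for nucleosome occupancy.

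The tissue also mixes cell types, so a domain confined to a rare population may be diluted below the calling threshold. This should affect the margins of a tissue-level catalogue, since most targets are silenced across the majority of cotyledon cells.

The number obtained should therefore approximate the number truly lying within H3K27me3 domains in the bulk tissue, probably several thousand genes. Modest discrepancies will arise from weak domains and the rule used to assign boundary genes, with no reason to expect a large systematic undercount or overcount.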